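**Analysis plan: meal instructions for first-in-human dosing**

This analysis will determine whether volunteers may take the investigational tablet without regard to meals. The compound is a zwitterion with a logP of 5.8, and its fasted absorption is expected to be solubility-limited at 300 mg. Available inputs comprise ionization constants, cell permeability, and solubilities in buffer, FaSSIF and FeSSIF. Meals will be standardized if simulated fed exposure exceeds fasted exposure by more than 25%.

Base the decision on partition coefficients fitted separately to standard and lipid-supplemented media pairs. Supplements will be oleic acid (fasted 0.53, fed 6.5 mg/mL) and cholesterol (0.027 and 0.72 mg/mL). We will measure fasted media at pH 6.5 and fed media at pH 5, 6.5 and 7, as fed shifts can reverse.

Oleic acid can reduce fasted solubility about twofold, so standard coefficients alone could overstate fasted exposure and wrongly permit unrestricted dosing. This behaviour is not widely established. Both predictions will be reported, with the supplemented one governing until fasted clinical data arrive.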